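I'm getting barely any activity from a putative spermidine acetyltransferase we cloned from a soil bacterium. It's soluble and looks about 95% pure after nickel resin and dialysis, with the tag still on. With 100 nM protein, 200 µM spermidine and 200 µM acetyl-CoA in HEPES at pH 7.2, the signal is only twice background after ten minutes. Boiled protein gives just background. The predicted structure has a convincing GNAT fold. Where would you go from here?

I'd raise the pH and spermidine concentration first. Spermidine is almost fully protonated at pH 7.2, whereas acetyl transfer needs a neutral amine, and 200 µM may be well below half-saturation. The boiled control suggests that your weak activity is real.

On one plate, compare pH 7.2, 8.0 and 8.8, using Bicine for the upper two, with 0.2, 1 and 5 mM spermidine. Use 500 µM acetyl-CoA and both 100 nM and 1 µM protein, sampling over thirty minutes. Include enzyme-free blanks for each condition, because background rises with pH, and omit the amine in another control to reveal simple acetyl-CoA hydrolysis. If you use DTNB, add it after quenching, since it can inactivate enzymes.

If the sequence resembles SpeG, also compare adding enzyme last with diluting and preincubating it in spermidine, then starting with acetyl-CoA at the same final concentrations. SpeG has an allosteric polyamine site and can be far more active handled this way, though your homolog may differ.

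The next possibility is a different substrate, as a GNAT fold says little about the acceptor. Try spermine, putrescine and cadaverine on the same plate. If all are poor, let neighboring genes and the closest characterized structures guide a wider screen, including amino acids and aminoglycosides.

After that, cleave or move the tag and check assembly by size exclusion, since soluble protein can still be aggregated or wrongly assembled. Once you have a good signal, confirm the acetylated product by LC-MS and test an active-site mutant purified identically. If you expressed it in E. coli, a trace of host SpeG could account for weak activity.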